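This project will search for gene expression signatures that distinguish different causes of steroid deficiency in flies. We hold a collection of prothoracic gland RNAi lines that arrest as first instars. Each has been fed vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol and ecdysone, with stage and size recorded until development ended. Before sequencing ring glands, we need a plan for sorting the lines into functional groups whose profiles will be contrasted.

Early sterols can carry most larvae through one molt even when the entire ecdysone pathway is running weakly. Grouping by second-instar gains over vehicle would therefore mix such lines with true supply mutants and blur every subsequent expression contrast.

Assignments will instead rest on the most advanced stage attained. For each precursor, we will divide its gain over vehicle in day 5 third-instar fraction by the corresponding gain on ecdysone. A ratio near one represents full rescue. Lines responding poorly to ecdysone will be set aside for troubleshooting.

- The supply group will require essentially normal, completed development on cholesterol. Undersized, stalled second instars will not qualify.
- The localized group will require a switch from weak to full rescue between neighboring compounds, marking the last limiting conversion.
- The broad group will contain lines whose ratios grow successively along the pathway.

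Because no threshold has been validated, lines whose patterns cannot be separated from vial variation will remain unassigned. Compound dose, absorption and stability may also create a slope, so broad assignments stay provisional until sequencing shows several biosynthetic transcripts reduced.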